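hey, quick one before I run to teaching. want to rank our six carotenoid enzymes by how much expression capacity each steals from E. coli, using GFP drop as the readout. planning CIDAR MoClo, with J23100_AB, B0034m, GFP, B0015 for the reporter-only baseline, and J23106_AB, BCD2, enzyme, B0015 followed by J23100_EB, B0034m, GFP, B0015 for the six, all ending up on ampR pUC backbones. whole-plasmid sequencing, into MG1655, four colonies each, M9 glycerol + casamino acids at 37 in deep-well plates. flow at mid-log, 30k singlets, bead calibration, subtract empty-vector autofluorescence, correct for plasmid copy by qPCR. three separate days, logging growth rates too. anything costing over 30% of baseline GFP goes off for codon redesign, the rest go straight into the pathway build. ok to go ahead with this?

A fall in GFP measures burden only if the reporter would otherwise be expressed equally in the baseline and test plasmids. Several possible differences are already handled. Sequencing catches assembly errors and established deletions between the repeated terminators, qPCR addresses pUC copy number, and growth rates help interpret changes in GFP dilution. Pigment interference is unlikely because single carotenoid enzymes generally cannot make coloured products in MG1655. BCD2 reduces differences in translation initiation, and B0015 should limit readthrough from the weaker upstream promoter.

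The assembly junctions are less innocent. The baseline uses J23100_AB, whereas all six test plasmids use J23100_EB. These carry the same core promoter but different four-base fusion sites, GGAG and GCTT, immediately upstream. Because J23100 begins with its −35 element, those bases lie where they can affect RNA polymerase binding. Further upstream, the baseline has vector sequence while the tests have the end of B0015, which changes the region contacted by the polymerase alpha subunits. The reporter could therefore differ in strength before any enzyme consumes a ribosome.

Neither bead calibration, autofluorescence subtraction nor copy correction removes that offset, and it would reproduce on all three days. The ranking among the six should largely survive because they share the same reporter context. The 30% cutoff is vulnerable, however. As a purely illustrative calculation, a reporter that is 25% weaker in the EB context would make a true 10% cost look like about 33%, prompting needless redesign. A stronger reporter would instead let costly enzymes through.

I would make one change before going ahead: build the baseline in the same two-unit layout and backbone, with a promoterless, noncoding spacer followed by B0015 in the first position and the identical J23100_EB reporter in the second. The 30% threshold should be applied against that construct. I am confident that the present baseline is mismatched and risks misclassifying enzymes, although the direction and size of the bias cannot be predicted from the design.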